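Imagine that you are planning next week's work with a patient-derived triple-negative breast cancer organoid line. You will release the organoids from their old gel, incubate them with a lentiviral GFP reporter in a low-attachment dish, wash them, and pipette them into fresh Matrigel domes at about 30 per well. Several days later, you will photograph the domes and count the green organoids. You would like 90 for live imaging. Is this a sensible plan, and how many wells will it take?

To answer that, ask where the organoids are at the moment they meet the vector. If they are already inside set Matrigel and you add lentivirus to the medium, almost none of them will be labeled. For that order of work, you would embed them in Matrigel mixed 1:1 with 0.5 wt% alginate microgels, which lets about nine in ten become positive.

Now look at our order of work. The organoids meet the vector while floating in a dish, and the gel comes afterward. Matrigel interferes with delivery, and by then delivery is over. It does not stop a reporter from being expressed. You are also seeding with a pipette, so you have no need for a printing support. Spending three nights making microgels would gain you no labeling at all.

So carry on in the ordinary way. First, free the organoids from their old matrix and wash away the remnants. Second, suspend them in medium with your titrated dose of vector, and handle a separate portion identically without vector. Third, after your usual incubation, collect and wash both portions. Fourth, resuspend them in cold, pure Matrigel, dispense the domes, let them set at 37 °C, and add medium.

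When the GFP has had time to appear, use the untreated portion to choose your fluorescence threshold. Count all the organoids in brightfield, count those above threshold, and divide the second number by the first. If your imaging requires every cell to be visible, count cells as well, because an organoid can look green while some of its cells are unlabeled.

For the number of wells, divide 90 by the product of 30 and the positive fraction you normally get in suspension. Suppose that fraction were 0.6. You would have 18 useful organoids per well and would need five wells. Put in your own fraction, round up, and seed that many in pure Matrigel.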